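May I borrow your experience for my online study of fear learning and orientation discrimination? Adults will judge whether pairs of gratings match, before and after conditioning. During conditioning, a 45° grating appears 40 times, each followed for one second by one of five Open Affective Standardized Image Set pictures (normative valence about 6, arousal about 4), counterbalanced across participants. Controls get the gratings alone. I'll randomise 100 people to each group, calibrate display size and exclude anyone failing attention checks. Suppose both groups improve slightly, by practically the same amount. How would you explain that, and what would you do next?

The number I would look at first is the valence. OASIS uses a scale from 1 to 7, with 4 neutral and higher values more pleasant, so pictures rated about 6 are clearly positive. An arousal rating of about 4 is only moderate. Habituation and small screens can weaken unpleasant pictures, but here there is probably no unpleasantness to weaken. Most participants would have to react opposite to the norms for these pairings to produce fear, and counterbalancing five similarly pleasant pictures cannot help.

The groups also differ in more than emotion, since only one sees pictures and has something to anticipate. Practice should cancel between them, but attention and visual interruption need not. These could conceal a benefit only by opposing it almost exactly, which is less likely than both groups simply gaining from the same task and grating exposure.

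I would attribute the small, equal improvement to practice, with no detectable extra effect of pairing a grating with pleasant pictures. It would tell you nothing about whether fear learning changes discrimination, because the procedure lacks an aversive outcome.

Before recruiting, check the image identifiers against the norms in case the scale was reversed or misreported. If 6 is correct, choose pictures with valence around 2 or below and arousal near 5 or above, and pilot them to confirm that they stay unpleasant over 40 presentations. Give controls the same pictures explicitly unpaired, or neutral pictures with matched timing. Then confirm with expectancy and unpleasantness ratings that the 45° grating itself has become threatening.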